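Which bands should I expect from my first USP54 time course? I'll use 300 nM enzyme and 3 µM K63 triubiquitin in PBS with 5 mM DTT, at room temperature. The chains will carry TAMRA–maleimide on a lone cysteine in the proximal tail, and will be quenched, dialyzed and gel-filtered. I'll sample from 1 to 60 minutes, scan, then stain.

With a thiol-directed label near a cysteine protease, it's reasonable to ask whether the label will suppress cleavage. That happens to USP54 with FlAsH, possibly because the arsenical binds the enzyme's thiols, and it makes rates read low. Your reaction contains no arsenical, however, and the maleimide will be spent or removed. TAMRA attached this way is the recommended label for this enzyme, so proceed as written.

Early on, expect fluorescent monoubiquitin, with a nonfluorescent diubiquitin band appearing on staining. That pair means the bond beside the proximal ubiquitin is cut first. Diubiquitin should then build up, because USP54 cuts it more slowly.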